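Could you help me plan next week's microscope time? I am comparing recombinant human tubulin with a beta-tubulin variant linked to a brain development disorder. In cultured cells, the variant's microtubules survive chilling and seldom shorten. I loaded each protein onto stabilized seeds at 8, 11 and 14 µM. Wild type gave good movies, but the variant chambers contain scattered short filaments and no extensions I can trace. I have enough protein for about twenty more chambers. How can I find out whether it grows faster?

Movies like these can arise when tubulin assembles so readily that it polymerizes in solution, leaving little for the seeds. Your variant may be measurable only at concentrations where wild type cannot grow, so repeating the same loadings is unlikely to help.

First dilute the pure variant, trying 8, 5, 3, 2 and 1 µM. Wherever seeds elongate cleanly, measure rates at several concentrations. Fit each protein to v = kC − b, where v is growth rate and C is total tubulin. Even if their usable ranges never overlap, you can compare the slopes, k, which reflect apparent on-rates.

If every dilution fails, mix variant and wild type 1:1 and compare with pure wild type at equal totals. Choose totals whose wild-type half cannot sustain growth, and verify this with wild type alone at half the highest total. Growth in the mixture then shows that the variant contributes, although the rates describe only the mixture. Support for blending is thin and comes from yeast, so spend your remaining chambers on independent repeats.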